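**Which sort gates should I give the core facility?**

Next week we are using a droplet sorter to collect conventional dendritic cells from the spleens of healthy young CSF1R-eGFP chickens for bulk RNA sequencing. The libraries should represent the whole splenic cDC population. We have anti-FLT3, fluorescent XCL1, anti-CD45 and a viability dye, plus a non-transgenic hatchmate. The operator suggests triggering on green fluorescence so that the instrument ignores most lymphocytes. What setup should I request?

**Best answer:** Ask the operator to trigger on scatter and sort FLT3-high XCR1-positive cells from all live singlets, leaving eGFP out of the sort decision. Only about four-fifths of splenic cDCs are reporter-positive. The others have just as much CSF1R on their surface, but a green trigger would miss them, and no later analysis could restore them to your libraries. A high trigger would also sacrifice some green cDCs, which are fainter than FLT3-negative macrophages.

Set up the sort as follows.

1. Count the viable cells in each preparation, and prepare a control containing every stain except XCL1.
2. Draw a wide leukocyte scatter region and exclude doublets.
3. Reject cells that take up the viability dye, since XCL1 sticks to dead cells that have no XCR1.
4. Retain the CD45-positive events.
5. Show all of them on a plot of FLT3 against XCL1. Place the XCR1 boundary with your control and the FLT3 boundary just beneath the distinct bright cluster. Going lower risks collecting macrophage-like and other cells. Almost every FLT3-high cell should bind XCL1.
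6. Before collecting, view eGFP inside this gate, using the hatchmate to mark the negative range. If there is no dim or negative minority, look for a leftover green threshold or parent gate.
7. Collect the entire cluster, and note its eGFP-positive percentage as a description of the sample.

To estimate how many cDCs the preparation contained, divide the events in the sort gate by live singlet events and multiply by your viable cell count. If you can stain a spare aliquot, verify that both eGFP fractions are MHCII-high and lack MRC1L-B, CD3 and Bu-1.

Treat four-fifths as a planning figure, because it has only been thinly tested. Your own sort records will give the proportion for each donor.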